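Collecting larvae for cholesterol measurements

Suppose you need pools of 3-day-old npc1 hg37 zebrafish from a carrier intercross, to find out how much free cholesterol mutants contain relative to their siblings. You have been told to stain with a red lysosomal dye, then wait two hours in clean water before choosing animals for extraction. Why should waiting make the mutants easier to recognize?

The cause is unsettled. Mutants may have an enlarged lysosomal compartment that holds dye longer, or they may load more and lose it at the normal rate. The effect itself is established: mutants look only slightly brighter at first, but after washout their olfactory placodes stay bright while those of siblings do not.

1. Rinse twice, then stain for 1 hour in the dark with LysoTracker Red DND-99 at 1:1000 in egg water. This labels acidic organelles.
2. Rinse three times and hold for 2 hours in dye-free egg water. This is the critical step, because immediate picking lets siblings into the mutant pool and dilutes any cholesterol difference.
3. Immobilize with 0.16 mg/ml tricaine and 3% methylcellulose, so that the placodes can be scored under fluorescence.
4. Genotype dim larvae intended as controls, because the sort misses an unknown fraction of mutants.
5. Pool the larvae with strongly red placodes for the mutant extraction, since nearly all are homozygotes.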